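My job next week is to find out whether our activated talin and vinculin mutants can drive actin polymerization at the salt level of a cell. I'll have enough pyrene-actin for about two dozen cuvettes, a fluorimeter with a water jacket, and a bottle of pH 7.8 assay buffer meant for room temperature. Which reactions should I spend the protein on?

I could just top up the KCl, but that would make good proteins look dead. At 20 °C and pH 7.8 their nucleation is gone by 75 mM, whereas at 37 °C and pH 7.0 they stimulate assembly strongly even in 100 mM. So I need fresh buffer, titrated warm. I also need evidence that my aliquots work, which means a cool, pH 7.8 set in 25 mM KCl. Each set gets actin alone, each mutant and both, compared by steepest slope. I'll run that control and base my answer on 100 mM KCl, 37 °C and pH 7.0.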